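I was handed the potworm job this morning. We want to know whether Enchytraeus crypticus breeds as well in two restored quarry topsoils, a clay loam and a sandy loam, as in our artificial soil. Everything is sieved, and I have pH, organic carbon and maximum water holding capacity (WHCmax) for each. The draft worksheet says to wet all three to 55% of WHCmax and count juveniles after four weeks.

The clay loam at 55% catches my eye. Fine pores grip water, so even at 60% such a soil can sit near −1,600 hPa, while artificial soil at 55% is near −40 hPa. I could mistake drought for poor restoration. I need equal suction, which probably means 65–80% of WHCmax in the topsoils.

I will pack triplicates as in the vessels, measure dry bulk density, saturate them, and equilibrate them at several suctions from pF 0 to at least 2.5, where pF = log10(suction in hPa). After fitting retention curves, I will take the artificial soil's pF at 55%, about 1.6, as my target.

Each soil's volumetric content there, multiplied by water density and divided by bulk density, gives its gravimetric target. The water to add is dry mass × (target − existing content). I will add it vessel by vessel, since stirring wet soil compacts it.

This target rests on limited earthworm evidence, so I should check suction with a tensiometer after two days and confirm that potworms breed well at it.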